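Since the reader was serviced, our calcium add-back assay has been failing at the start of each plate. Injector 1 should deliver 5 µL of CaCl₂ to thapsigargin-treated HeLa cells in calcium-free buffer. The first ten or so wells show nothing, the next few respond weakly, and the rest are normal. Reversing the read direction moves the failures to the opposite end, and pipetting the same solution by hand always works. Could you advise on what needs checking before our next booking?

It sounds as though injector 1 starts each plate with air or wash water in the end of its line. Ten failed 5 µL shots and a few weak ones suggest that 50 to 75 µL is dispensed before full-strength calcium arrives. Check whether the service reset the prime volume, enabled a rinse or reagent return between plates, or fitted longer tubing.

You can test this without cells. Put tartrazine or phenol red in the calcium solution, prime as usual, inject into 24 wells of buffer and compare absorbance with hand-pipetted wells. Repeat after priming with two to three line volumes, typically 1 to 2 mL. If the first wells recover, save that prime in your protocol.

Then leave the line idle for your usual gap between plates and test again. If the fault returns, liquid is draining back or air is entering, so look for bubbles in the syringe, loose fittings or a leaking valve, and ask the engineer to put it right. Dispensing into a dry plate will distinguish air, which leaves wells empty, from water, which gives colourless drops.

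If it isn't fixed by your booking, use injector 2 if available, or program 30 shots into spare wells immediately before the first sample. Exclude the weak wells as well as the blank ones from runs since the service.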